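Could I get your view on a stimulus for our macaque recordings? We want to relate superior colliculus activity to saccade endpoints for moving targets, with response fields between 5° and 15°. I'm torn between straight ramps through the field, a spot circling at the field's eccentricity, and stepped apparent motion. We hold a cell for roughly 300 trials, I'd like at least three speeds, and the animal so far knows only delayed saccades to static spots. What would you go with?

I'd go with straight ramps. They're an easy step from what the animal knows, give a constant velocity, and compare directly with existing collicular interception work.

Use three speeds, say 10, 20 and 30°/s, in two opposite directions through the field. Thirty trials each takes 180, leaving about 70 for static targets along the same path and 50 for initial mapping and aborts. Interleave the static trials, since you need to compare firing for matched saccade vectors. Set starting positions so that the target is near the field centre at the expected landing time, then jitter them so endpoints cover both flanks. Otherwise speed is confounded with endpoint, and the animal can learn a fixed saccade.

Keep the delayed task, with fixation offset as the go cue, but shorten the delay enough to keep fast ramps on screen. Train with slow motion and generous windows first, and record once endpoints reliably compensate for speed.

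Circling is better if you need long delays or constant target eccentricity, but it adds curvature and repeated passes through the field invite anticipation. Human saccades also land increasingly inside the orbit as speed rises, which could shift the saccade vector off the field centre. That may not hold in macaques, so check amplitude at each speed before recording with circles. I'd choose stepped motion only if your question concerns displacement versus continuous motion, because each step can evoke a visual transient that contaminates the motor burst.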